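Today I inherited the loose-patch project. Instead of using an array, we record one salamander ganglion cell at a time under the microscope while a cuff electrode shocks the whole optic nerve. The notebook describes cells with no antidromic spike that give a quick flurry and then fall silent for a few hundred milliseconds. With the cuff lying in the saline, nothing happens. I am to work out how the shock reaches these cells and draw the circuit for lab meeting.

My first impulse is to draw a gap junction from a stimulated neighbor. But the pipette only makes me surer that no antidromic spike arrived. I am still shocking the entire nerve, which could change this cell's excitability, and the saline control cannot exclude an effect that requires the nerve.

I need one verdict for the flurry and another for the silence. I will hold cells that fire above 1 Hz through 100–200 shocks, wash in 100 µM meclofenamic acid, and repeat, measuring each phase against the 320 ms before the shock. Gap-junction blockade usually removes the silence and leaves the flurry, though the evidence is thin for this particular group of cells. Losing the silence will tell me the drug is working. I will also test it separately with 100 µM picrotoxin and 1 µM strychnine before drawing a coupled inhibitory amacrine cell.

A surviving flurry gets the label "possibly intrinsic," with partial blockade, chemical excitation and efferents listed as alternatives. Until I have those recordings, my diagram gets a question mark.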